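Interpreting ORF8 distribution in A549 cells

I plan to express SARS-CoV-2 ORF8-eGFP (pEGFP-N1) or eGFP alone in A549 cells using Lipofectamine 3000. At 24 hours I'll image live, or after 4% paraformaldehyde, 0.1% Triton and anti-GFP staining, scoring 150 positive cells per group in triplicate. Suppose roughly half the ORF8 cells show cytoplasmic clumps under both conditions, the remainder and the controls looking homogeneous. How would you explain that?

The clumps appear in living cells too, which rules out fixation, Triton or antibody staining as their cause. Homogeneous eGFP controls also argue against transfection or the fluorophore alone being responsible.

The simplest explanation is that ORF8 drives the fusion protein to aggregate or concentrate locally. ORF8 has a signal peptide and forms intermolecular disulfide bonds, so accumulation within the endoplasmic reticulum is plausible, although these images don't identify the compartment. Transient transfection gives widely varying expression, and the clumped half probably includes the cells that have passed a concentration threshold. I would report that ORF8-eGFP forms cytoplasmic clusters in about half of expressing A549 cells at 24 hours.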